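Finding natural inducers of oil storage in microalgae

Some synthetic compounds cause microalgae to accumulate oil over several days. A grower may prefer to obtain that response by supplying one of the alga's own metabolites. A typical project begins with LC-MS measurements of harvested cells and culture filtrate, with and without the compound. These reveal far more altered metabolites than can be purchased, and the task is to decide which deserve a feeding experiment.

The most useful addition to this design is a chemical relative that gets to its target yet induces no oil. Responses it shares with the inducer are weak leads, however large. Direction is also a poor guide, because cellular content reflects synthesis and uptake minus consumption and export. A released signal can decline in the algae and still work when supplied.

1. Sample cells and filtrate at baseline and after solvent, inducer or relative, before oil accumulates.
2. Set aside medium components and changes also seen with solvent. Retain significant gains and losses.
3. Use ANOVA and Tukey's comparisons to form three tiers: changes unique to the inducer, other differences between the compounds, and common responses.
4. Measure every candidate directly in the raw filtrate data by mass and retention time, since peak thresholds discard dilute signals. Move extracellular increases upward, and leave undetected candidates in place.
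5. Assay the leading molecules themselves for oil and viability across concentrations, as close homologs may be inactive.

This approach rests on narrow evidence from mammalian culture. Before claiming secretion, exclude cell leakage and trace labeled precursors into the metabolite.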